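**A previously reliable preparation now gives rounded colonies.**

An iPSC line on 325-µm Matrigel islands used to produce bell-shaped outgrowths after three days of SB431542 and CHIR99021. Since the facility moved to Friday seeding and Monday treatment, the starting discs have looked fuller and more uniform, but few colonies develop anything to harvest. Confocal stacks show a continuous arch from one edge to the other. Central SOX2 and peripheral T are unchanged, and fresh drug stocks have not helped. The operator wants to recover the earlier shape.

**Likely cause.** The islands now fill over the weekend. Colonies that are confluent at induction mostly form domes, so treatment must begin while some matrix remains uncovered.

**Why the usual checks miss it.** Confinement generally produces central SOX2 and peripheral T even at excessive density. A batch can therefore pass staining with fully active reagents and still take the wrong shape. Crowding may disturb the forces that raise the center, but this has not been proven.

**Remedy.**

1. Review any images taken just before treatment. Calculate coverage as the area occupied by cells divided by the area of the island. Values at or very near 100% support the diagnosis.
2. Seed aggregates on a day that allows feeding the next morning and inspection that afternoon. Single-cell seeding requires separate calibration.
3. Induce once most islands have reached about half coverage and before their bare patches close. If they are full at inspection, start over with fewer cells.
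4. Use 10 µM SB431542 with 3 µM CHIR99021 for three days, exchanging the medium daily. Center and edge should segregate on the second day, and the tissue should rise on the third.
5. Log shape and markers in separate columns. In confocal side views, a protrusion has a flat base around it, while a dome spans the colony.
6. Dislodge protruding colonies gently, without enzymes, and maintain them one per low-attachment well in 20 ng/mL bFGF for six days.

**If the problem persists.** Test approximately 50%, 70% and 90% coverage beside confluent islands, selecting by how often and how high colonies protrude on day three. If wide doughnuts appear, verify the pattern size, since these are typical of 500–700 µm islands.

**Scope.** This advice rests on largely qualitative experience, chiefly with one line. It does not show that domes cannot make organoids, and it should not be carried over to flat BMP4 assays.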